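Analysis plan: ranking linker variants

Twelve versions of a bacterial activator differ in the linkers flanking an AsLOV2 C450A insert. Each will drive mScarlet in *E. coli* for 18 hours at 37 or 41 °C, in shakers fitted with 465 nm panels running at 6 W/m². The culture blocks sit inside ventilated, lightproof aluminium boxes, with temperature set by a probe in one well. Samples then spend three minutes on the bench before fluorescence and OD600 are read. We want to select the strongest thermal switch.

The conventional analysis divides output at 37 °C by output at 41 °C and credits the difference to heat. That fails when blue light reaches the cells for hours, because even C450A hybrids can then switch off, lowering the reference and concealing the thermal response. These panels would supply enough light over 18 hours, but the cultures grow inside lightproof boxes. Their only exposure is three minutes at the end, which should barely affect reporter that has already accumulated. The conventional analysis therefore applies, with no light correction.

We will subtract medium blanks and divide each well's fluorescence by its OD600. For each variant and biological replicate, fold repression will be the normalized 37 °C value divided by the normalized 41 °C value. Variants will be ranked by the geometric mean of these ratios.

The insert-free activator should remain high at both temperatures, and cells lacking the activator will define background. We will select the highest-ranking variant that keeps useful output at 37 °C and approaches background at 41 °C.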